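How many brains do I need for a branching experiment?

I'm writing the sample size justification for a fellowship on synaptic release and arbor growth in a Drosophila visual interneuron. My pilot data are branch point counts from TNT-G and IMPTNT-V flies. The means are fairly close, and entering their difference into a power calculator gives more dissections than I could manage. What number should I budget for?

Your effect size is measured against IMPTNT-V alone. That line can nudge branching itself and may retain activity, shrinking the gap. Hiding a quarter of the effect would nearly double the calculated sample size. Before budgeting, rerun the pilot with reporter-only flies too, matching driver and background. Compare each toxin line with them and with the other, using confidence intervals. Then power the comparisons you need for the smallest worthwhile change, budgeting for three groups. Don't assume a correction factor, as the control's shift is documented in just one cell type.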